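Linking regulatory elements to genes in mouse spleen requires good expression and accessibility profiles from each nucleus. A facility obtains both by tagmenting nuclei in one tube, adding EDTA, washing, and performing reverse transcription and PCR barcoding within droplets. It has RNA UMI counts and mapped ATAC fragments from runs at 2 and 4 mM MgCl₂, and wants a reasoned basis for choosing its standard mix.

ATAC reads arise first from cuts in intact chromatin. Call their number S, with a fraction p in peaks. Inside droplets, surviving Tn5 can regain magnesium and cut released DNA, while free adapters can prime amplification. Call these additional reads B, with a much smaller fraction q in peaks. The overall fraction of reads in peaks is then:

FRiP = (pS + qB) / (S + B).

FRiP falls as B/S grows, and deeper sequencing leaves that ratio unchanged. Choosing 4 mM for its better RNA yield apparently increases B, so we need to shrink B without withdrawing magnesium.

Each source suggests a competitor. For Tn5, supply 1 µM decoy duplex, which must be unamplifiable to stay out of the library. For adapters, supply 0.5 µM complementary oligonucleotide, which must be 3′-blocked to avoid priming. These are final concentrations, and both reagents must be added before encapsulation to be present at lysis.

This model is largely inference. Test it on split nuclei at matched depth: supplemented 4 mM should retain its RNA advantage with FRiP close to that at 2 mM.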